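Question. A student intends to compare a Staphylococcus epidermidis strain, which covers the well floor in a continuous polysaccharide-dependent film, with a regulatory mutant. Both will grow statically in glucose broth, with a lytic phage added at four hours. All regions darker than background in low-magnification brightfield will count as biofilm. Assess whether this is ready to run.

Model answer. The method names regions by appearance without establishing their composition. Objects of quite different origin then get treated as the target. Pore-sizing software makes this mistake in gels when it reads trapped droplets as pore walls, creating false differences between formulations.

The possible mimic here is a matrix-free mass of cells. During phage lysis, matrix-deficient Vibrio cholerae forms large aggregates absent from its wild type. Whether staphylococci do so needs checking, but if they do, the mutant will be overestimated and its defect understated.

The student should first calibrate against a strain deleted for matrix synthesis, grown with and without phage for the full period, and exclude whatever the infected null forms. A maximum object area does this when true colonies are discrete and smaller than the aggregates, but here it would discard the continuous film too. If aggregates appear, the student should therefore label the polysaccharide and score only labelled regions, confirming that the infected null reads near zero while the parent's film is retained.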